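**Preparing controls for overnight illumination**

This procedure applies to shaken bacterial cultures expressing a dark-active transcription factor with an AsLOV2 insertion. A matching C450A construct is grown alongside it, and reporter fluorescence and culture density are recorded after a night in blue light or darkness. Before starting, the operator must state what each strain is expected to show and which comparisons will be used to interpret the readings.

The customary approach treats C450A as permanently dark-state because it cannot form the photoadduct. That assumption is reasonable for brief handling, but hours of modest blue light can turn the mutant off.

1. **Multiply irradiance by seconds of exposure.** Duration matters, and 6 W/m² for 16 hours, about 350 kJ/m², is enough to switch it.
2. **Record "low output" for comparable exposures.** Tenfold or greater repression is a starting guess drawn from the heat response.
3. **Grow lit and dark sets at 37 °C and a dark set at 41 °C.** The warm set provides an inactive reference.
4. **Include insert-free and factor-free strains.** They show nonspecific effects and background, respectively.
5. **Take the culture temperature.** Warming by the lamp can imitate switching.
6. **Divide dark 37 °C fluorescence per OD by each treated value.** A large ratio confined to the hybrids points to the inserted domain.
7. **Test several durations, including your full schedule, before calling C450A unresponsive.** The threshold is unknown, and pulses or other hosts may behave differently.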